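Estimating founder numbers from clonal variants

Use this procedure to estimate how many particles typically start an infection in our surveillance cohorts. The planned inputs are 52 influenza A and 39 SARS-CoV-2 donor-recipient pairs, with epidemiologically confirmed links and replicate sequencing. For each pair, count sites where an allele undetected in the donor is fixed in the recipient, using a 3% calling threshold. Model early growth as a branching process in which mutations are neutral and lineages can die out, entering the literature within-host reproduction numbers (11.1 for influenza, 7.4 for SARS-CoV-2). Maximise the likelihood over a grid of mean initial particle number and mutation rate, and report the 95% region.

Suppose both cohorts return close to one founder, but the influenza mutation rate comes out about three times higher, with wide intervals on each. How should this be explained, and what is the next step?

A new variant becomes clonal only when it arises very early and all surviving lineages carry it, so such variants point to few founders, while their number informs the mutation rate. A higher influenza rate is biologically reasonable because its polymerase lacks the proofreading that coronaviruses have. However, these cohorts supply few informative events, and wide intervals may accommodate equal rates. Test this by comparing a shared-rate fit with a separate-rate fit using a likelihood ratio, scaling for genome length if comparing per-site rates. Report a tight bottleneck for both viruses, and describe the threefold difference as consistent with proofreading but provisional until that test supports it.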